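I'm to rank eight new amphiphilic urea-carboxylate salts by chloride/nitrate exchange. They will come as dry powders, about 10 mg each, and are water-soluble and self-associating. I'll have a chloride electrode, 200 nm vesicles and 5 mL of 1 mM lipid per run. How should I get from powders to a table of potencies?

Whatever I dissolve them in, these molecules will have a chance to organise before they ever see a bilayer. With material like that, dissolving well doesn't guarantee delivering well, and the measured activity may partly reflect the stock.

Water would be my easy choice. Yet some relatives of these salts transport from DMSO and look dead from plain water in this very assay. I could end up putting a useful compound at the bottom of the table. I shouldn't simply blame aggregation, since some work in a pH-gradient assay from 95:5 water/ethanol, where they do aggregate. The explanation is open, and other labs' results go both ways.

So I'll start with 5 mM in neat DMSO, pipetted straight into stirred vesicles. The first dose will be 100 µL, or 10 mol%, and I'll increase the volume until matched blanks show leakage. Hill fits of efflux at 270 seconds will give the ranking. To learn whether solvent matters in my hands, I'll repeat three salts from water and water/ethanol, keeping dose and vesicle batch fixed. My table gets columns for stock solvent and concentration.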